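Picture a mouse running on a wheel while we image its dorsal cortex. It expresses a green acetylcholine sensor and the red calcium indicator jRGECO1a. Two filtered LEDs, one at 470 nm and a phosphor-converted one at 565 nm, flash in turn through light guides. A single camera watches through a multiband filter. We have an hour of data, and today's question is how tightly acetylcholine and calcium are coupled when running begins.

Correlate those channels straight away and you may overstate the coupling, because the acetylcholine sensor could be in both. You will object that green indicators hardly absorb at 565 nm. True, but this LED has a second peak around 425 nm, and a bandpass blocks only over a limited range. Our light guides have no dichroic to catch what escapes. So violet goes in, green comes out, and the camera files it under red, hemodynamic fluctuations included.

How much? That depends on your rig and sensor, and there is no established figure. Take a green-only mouse and record 565-nm frames before and after fitting a 450-nm longpass to that LED. Any fall beyond the filter's normal loss exposes a leak. In that case, leave the filter in and record your hour again.

With clean red frames, you may remove the red fluorescence that blue light excites, often several percent. Measure C as the blank-subtracted slope of F470 against F565 for purified red protein. If the contamination matters, subtract C × F565 from F470 before taking ΔF/F. Never tune C until the correlation vanishes, because acetylcholine and calcium really do covary.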